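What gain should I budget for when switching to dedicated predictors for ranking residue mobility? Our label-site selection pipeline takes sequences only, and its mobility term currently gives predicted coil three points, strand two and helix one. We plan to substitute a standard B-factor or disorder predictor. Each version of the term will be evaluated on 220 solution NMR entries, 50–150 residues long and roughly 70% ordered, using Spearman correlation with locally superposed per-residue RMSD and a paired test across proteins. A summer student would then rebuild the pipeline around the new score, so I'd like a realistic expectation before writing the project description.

A three-level score looks easy to beat, so I first wonder how much its ties cost. With reasonably balanced classes, three levels can still reach a Spearman correlation above 0.9 against a continuous target. Coarseness alone therefore promises little gain. Statistical power doesn't worry me either, since 220 paired proteins should reveal a modest difference.

What does the target reward, though? Local superposition removes most displacement of whole segments and leaves variation in local backbone shape. Helices are tightly defined by short-range hydrogen bonds and NMR restraints, strands have more freedom to bend and twist, and loops and tails usually vary most. That is exactly the existing ordering. Ensemble spread also reflects restraint density, which tends to reinforce the pattern, so this baseline is unusually well matched to the benchmark.

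The replacements learn something different. Crystallographic B-factors include burial, packing and rigid-body motion, so an exposed helix can score as mobile while having a tiny local RMSD. Disorder predictors should recognise floppy tails, which matter in short proteins, but those mostly get three points already, and smooth disorder scores may say little about ranking within the ordered 70%. Separating tails from tight turns is a real advantage, though blurred secondary structure boundaries could cancel it.

I would budget for no gain. My rough expectation is a change in mean Spearman correlation within about 0.05 either way, with a larger loss plausible for a disorder predictor. I'm fairly confident that a large improvement is unlikely, and much less sure which score will win. I'd describe the project as testing whether dedicated predictors beat the current term, run that comparison first, and make the rebuild conditional on a gain of at least 0.05 with a paired confidence interval excluding zero.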